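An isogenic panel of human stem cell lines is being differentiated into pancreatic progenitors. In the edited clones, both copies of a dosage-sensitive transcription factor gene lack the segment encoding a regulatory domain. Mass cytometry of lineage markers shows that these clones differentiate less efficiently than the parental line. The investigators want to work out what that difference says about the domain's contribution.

The edited gene remains under its own regulatory elements, so the factor can influence its own production. As a simple model, let total activity relative to wild type be A = a × R, where a is relative activity per molecule and R is relative abundance.

Differentiation reflects A, but the question concerns a. The two agree only when R equals one. If the domain helps repress its own gene, deleting it can push R to two or three. Whenever a is below 1/R, the cells still show a defect, although surplus protein conceals part of it. Removing one allele cuts that surplus, which gives the procedure.

1. Alongside homozygotes (Δ/Δ), make deletion-over-null (Δ/−), +/− and −/− clones at the beginning.
2. Add a metal-tagged antibody recognizing a retained epitope, and gate on equivalent stages.
3. Estimate R = (mutant signal − null signal)/(parental signal − null signal).
4. Base the main contrast on the deletion genotype with R closest to one.
5. Differentiate both. Less protein and poorer differentiation in Δ/−, with nearly normal +/− cultures, support compensation.

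If Δ/− still overexpresses, it too may understate the loss. The empirical support is one mouse factor, with feedback only inferred, so determine R for each edit.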